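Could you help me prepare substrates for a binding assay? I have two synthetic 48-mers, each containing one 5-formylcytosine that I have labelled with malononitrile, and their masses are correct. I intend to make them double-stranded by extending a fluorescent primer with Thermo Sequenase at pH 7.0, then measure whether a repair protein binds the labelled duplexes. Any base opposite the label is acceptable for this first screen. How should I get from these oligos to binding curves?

Your curves depend on complete duplexes, so settle the fill-in first by lowering dATP and raising dGTP. The adduct is known for reading as T, but at pH 7.0 this enzyme puts either A or G opposite it and pauses after A. An equal or dATP-rich mix leaves partly single-stranded molecules that your protein may bind differently.

1. Use final concentrations of 37.5 µM dATP, 150 µM dGTP, and 75 µM each of dCTP and dTTP.
2. Extend 3 pmol primer on 4 pmol template with 2 U enzyme in 10 µL for two hours at 60 °C.
3. Compare stalled and full-length strands on a denaturing gel. These conditions have only qualitative support on short synthetic templates, and some pausing may persist.
4. If stalling is strong, reduce the dATP:dGTP ratio further, watching for new stops from dATP shortage.
5. Purify the complete duplex away from stalled material and spare template, quantify it, and titrate your protein.

Expect mostly G opposite the adduct, with some A, and report the affinity as belonging to that mixture.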